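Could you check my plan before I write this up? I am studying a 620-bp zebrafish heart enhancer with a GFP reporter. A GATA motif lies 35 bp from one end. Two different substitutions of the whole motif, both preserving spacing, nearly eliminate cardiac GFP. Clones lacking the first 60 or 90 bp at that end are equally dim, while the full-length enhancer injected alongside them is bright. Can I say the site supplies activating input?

Yes, go ahead. Substitutions can overstate a site's importance when the damaged region disables an enhancer that would work with that region removed. The warning sign is a silent substitution beside an active deletion. Your two shortened clones remove the site and its surroundings, and both lose expression too, so there is no disagreement to investigate with inversions.

Report expressing embryos out of all transgenic embryos, with pattern and strength. Conclude that the results support activating input in this reporter, noting that the truncations also remove neighboring sequence.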